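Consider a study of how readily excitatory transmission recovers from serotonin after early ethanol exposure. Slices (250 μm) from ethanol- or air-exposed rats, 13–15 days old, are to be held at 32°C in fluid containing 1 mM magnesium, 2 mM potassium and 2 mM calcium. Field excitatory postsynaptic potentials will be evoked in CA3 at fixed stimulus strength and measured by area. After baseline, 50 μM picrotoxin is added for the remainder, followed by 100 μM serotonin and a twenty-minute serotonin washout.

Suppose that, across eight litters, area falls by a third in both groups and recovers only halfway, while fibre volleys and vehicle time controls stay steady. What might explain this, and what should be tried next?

Steady fibre volleys and vehicle responses argue against lost axonal recruitment or general rundown, but neither shows that serotonin has left the tissue. You start at 100 μM, so even 99% removal leaves 1 μM, which can still activate inhibitory 5-HT1 receptors. Free diffusion from a 250 μm slice takes roughly minutes, but chamber exchange, tubing and release of accumulated serotonin can add a long tail. An overall clearance time constant of four to five minutes would leave roughly that concentration after twenty minutes. Continued receptor activation could therefore pass for lasting synaptic depression in both groups.

I would also consider what the area contains. Picrotoxin with 1 mM magnesium can permit NMDA receptor and recurrent excitation in CA3, making area a nonlinear measure of synaptic strength. However, low potassium restrains excitability, and picrotoxin is present throughout both serotonin and washout. To create the residual deficit by itself, its contribution would have to drift by about a sixth of the response, which your time controls argue against. Use the stable picrotoxin period as the reference, and check that initial slope agrees with area and that the traces lack bursts.

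The likeliest reading is that serotonin depresses the response similarly in both groups and reverses slowly, with no evident ethanol effect at this dose and time. Incomplete clearance is the first explanation to test, although these data cannot distinguish it from signalling that outlasts the agonist. Extend washout to 45–60 minutes with brisk perfusion, and try a lower concentration, such as 10 μM. In separate slices, add 5-HT1A and 5-HT1B antagonists once partial recovery is established, with antagonist-only controls. Prompt recovery would indicate continuing receptor activation. Depression that survives both longer washing and antagonists shown to block the initial response would support a lasting downstream change.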